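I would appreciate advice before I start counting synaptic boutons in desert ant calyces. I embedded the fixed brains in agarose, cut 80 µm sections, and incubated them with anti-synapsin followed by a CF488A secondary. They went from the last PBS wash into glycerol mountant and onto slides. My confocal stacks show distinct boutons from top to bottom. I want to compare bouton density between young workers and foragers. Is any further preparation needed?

A hasty recommendation to stain again would cost you four days recovering signal that was never lost. A second primary and secondary round helps when prestained sections undergo gelation, proteinase K digestion and expansion, which remove and dilute fluorescence. Your sections went straight from washing to mounting, and agarose merely supported them during cutting.

Go ahead with your existing stacks. Count boutons in equal volumes from matching calyx regions, blind to age group, and divide each count by its volume. Average within each ant before comparing the groups.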